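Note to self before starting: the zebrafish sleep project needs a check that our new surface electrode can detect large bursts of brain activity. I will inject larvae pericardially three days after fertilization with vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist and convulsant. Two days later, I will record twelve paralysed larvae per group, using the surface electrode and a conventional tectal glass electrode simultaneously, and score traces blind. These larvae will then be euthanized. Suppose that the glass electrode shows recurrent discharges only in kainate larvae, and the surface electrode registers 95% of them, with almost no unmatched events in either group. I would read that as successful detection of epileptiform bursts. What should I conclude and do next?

The result would mislead you if both electrodes were reporting something other than brain activity. A pericardial injection could disturb the heart, and a convulsant could cause twitching. However, the larvae are paralysed, the controls receive the same injection, and a heartbeat gives a continuing rhythm that looks quite unlike intermittent tectal bursts. Room interference and insertion injury should affect both groups, so the quiet vehicle traces argue against those too. Blind scoring deals with your expectations, and chance coincidence cannot plausibly give 95% agreement with almost no unmatched events.

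The two-day delay might seem troubling, because a water-soluble drug may have cleared by then. But kainate is known to cause excitotoxic injury that can leave a brain discharging after the exposure ends. More importantly, your glass electrode shows that discharges are present during the recording. Whether they reflect lingering drug or lasting damage makes no difference to a test of the detector.

Could the surface electrode be succeeding only because the glass electrode is there? Crosstalk would copy events between channels, but it is normally tiny with separate, properly grounded inputs. A shared bath reference should carry very little brain signal. The puncture might help current reach the surface, yet the pipette largely fills its own small hole, and large synchronous discharges are known to be recordable through thin larval skin. Your design does not strictly exclude these routes, but nothing you describe points to them, and ordinary conduction over such a short distance is much the likelier explanation.

What remains is the scope of the claim. Epileptiform bursts are among the largest signals this brain produces, so the result says little about subtler sleep activity or about moving animals. You only set out to check large bursts, though, and simultaneous recording answers that event by event.

I would conclude with good confidence that the surface electrode detects large epileptiform bursts in paralysed five-day larvae, catching about 95% of those seen by the glass electrode. Run the check as written and, given that result, move on to the sleep project.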